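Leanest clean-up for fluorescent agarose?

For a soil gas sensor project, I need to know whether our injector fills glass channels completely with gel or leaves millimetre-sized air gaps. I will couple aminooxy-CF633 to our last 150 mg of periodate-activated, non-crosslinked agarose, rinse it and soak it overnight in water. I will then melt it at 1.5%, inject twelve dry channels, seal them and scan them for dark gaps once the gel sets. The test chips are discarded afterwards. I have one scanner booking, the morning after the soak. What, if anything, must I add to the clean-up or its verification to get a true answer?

A rinse and one overnight soak will probably leave some uncoupled CF633 in the agarose. That would matter if I were measuring labelling efficiency or following polymer through a liquid. Here, though, bound and free dye travel together in the same melt, and the only other thing in a dry channel is air. Both forms of dye mark where the injected material went.

Could free dye light up a gap afterwards? It is not volatile, so it cannot diffuse into an air pocket. The setting gel might express a little fluorescent water, but a film on the glass would be much thinner, and hence dimmer, than a filled channel. There is no surrounding buffer to flood a millimetre-sized void, and sealing limits the drying that might create false gaps.

I also wonder about filled regions looking dark. Melting and mixing should even out patchy labelling, and CF633 is bright in a spectral region where glass contributes little background. Even modest coupling should distinguish gel from air, with any leftover dye adding signal. The oxime linkage should tolerate a brief melt, and dye released by heating would stay in the gel anyway, so a reduction step buys nothing.

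Activation could change how the agarose sets, but further washing would not reverse that, and I am already waiting for it to set before scanning. Meanwhile, precipitation or repeated transfers would lose some of my last 150 mg, and extended dialysis would cost the booking. Measuring dye in the wash would not change what I do next.

I will add nothing to the clean-up or its verification. Rinse, soak overnight, melt at 1.5%, inject, seal and scan the twelve channels once set. I am confident that residual free dye will not hide millimetre-sized air gaps.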